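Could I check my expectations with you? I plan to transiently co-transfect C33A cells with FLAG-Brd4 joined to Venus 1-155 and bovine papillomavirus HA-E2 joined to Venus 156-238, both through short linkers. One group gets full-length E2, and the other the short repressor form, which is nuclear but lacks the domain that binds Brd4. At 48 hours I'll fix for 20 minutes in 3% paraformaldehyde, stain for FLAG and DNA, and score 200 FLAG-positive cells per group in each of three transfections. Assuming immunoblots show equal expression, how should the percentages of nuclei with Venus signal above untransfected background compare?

Full-length E2 binds the C-terminal region of Brd4 through its transactivation domain, holding the Venus halves close together. The repressor form reaches the same compartment but lacks this contact. With equal expression, the main difference is therefore how often, and for how long, the halves meet.

Split fluorescent protein assays were established with small, tightly binding partners such as leucine zippers. They rely on the tags being able to reach each other and on binding outpacing chance assembly. Brd4 is much larger, so short linkers could conceivably keep the halves apart. However, it contains long, flexible regions, which make complete steric failure unlikely.

Chance assembly is the more serious concern. These Venus halves can associate unaided, and the product is essentially irreversible, so it accumulates over 48 hours. Untransfected cells do not measure this background. To erase the difference, though, it would have to lift nearly as many repressor nuclei over the threshold as specific binding does. That is plausible in the strongest expressers, but transient transfection gives a wide range of levels, and a protein as large as Brd4 tends to accumulate modestly and spend much of its time on chromatin. In low and moderate expressers, specific binding should give a considerable advantage. The repressor group itself measures the background in the right compartment.

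Full-length E2 should therefore give a clearly higher percentage of Venus-positive nuclei, probably a majority of FLAG-positive cells, with speckled fluorescence. The repressor should give a lower percentage, though not necessarily zero, with generally dimmer signal concentrated in the highest expressers. The exact gap depends on expression and detection sensitivity, so it is not a measure of relative affinity. If many repressor nuclei cross the threshold, comparing Venus intensity at matched FLAG intensity in the same images will show the difference better.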